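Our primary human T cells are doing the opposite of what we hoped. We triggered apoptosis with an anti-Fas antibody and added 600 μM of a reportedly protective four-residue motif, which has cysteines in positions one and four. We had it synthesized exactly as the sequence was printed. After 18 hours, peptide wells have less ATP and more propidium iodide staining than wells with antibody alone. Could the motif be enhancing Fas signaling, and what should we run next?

Results like these can arise when a capped peptide is printed as a bare sequence and the supplier then makes it with free ends. With terminal cysteines, that change can replace protection with severe toxicity, so your extra death may have nothing to do with Fas.

Before studying signaling, put your certificate beside the published methods. If yours reads H- and -OH where theirs specifies Ac- and -NH2, you have a different molecule. Obtain the acetylated, amidated version and a matching serine control.

Next, omit the antibody and give each form at 10–600 μM for 18 hours, with medium and density unchanged. I expect high doses of the uncapped lot to kill on their own, but the evidence is sparse, and this plate is your check. Express survival as 100 × (treated − blank)/(untreated − blank).

Repeat the challenge only at capped doses that leave at least about 90% survival. Reduce the peptide with dithiothreitol beforehand, give all controls equal reductant, and add peptide and antibody together. Keep both readouts, since convincing rescue should preserve ATP as well as membranes.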